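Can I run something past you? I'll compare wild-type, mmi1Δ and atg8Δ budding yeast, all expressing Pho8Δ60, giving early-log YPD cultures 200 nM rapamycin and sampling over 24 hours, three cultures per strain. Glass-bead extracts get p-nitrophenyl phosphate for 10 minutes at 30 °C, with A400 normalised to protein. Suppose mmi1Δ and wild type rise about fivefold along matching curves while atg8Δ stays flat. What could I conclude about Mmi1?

Pho8Δ60 stays in the cytosol and becomes active only after delivery to the vacuole, so its activity reports bulk autophagy. A fivefold rise in wild type gives you a good working range, and the flat atg8Δ curve shows that the rise depends on autophagy. Sampling over time also means you would see a delay that a single endpoint could hide.

Could a secondary mutation in the deletion strain be misleading you? That would matter more if you had a difference to explain. Here it would have to cancel a real Mmi1 effect so neatly that both the timing and the size of the response returned to wild type. Nothing you describe suggests that, and I wouldn't hold up the conclusion for it.

You can conclude that Mmi1 is not required for rapamycin-induced bulk autophagy in these cells. Under these conditions, deleting it neither detectably reduces nor enhances the response over 24 hours, within the precision of your three cultures.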